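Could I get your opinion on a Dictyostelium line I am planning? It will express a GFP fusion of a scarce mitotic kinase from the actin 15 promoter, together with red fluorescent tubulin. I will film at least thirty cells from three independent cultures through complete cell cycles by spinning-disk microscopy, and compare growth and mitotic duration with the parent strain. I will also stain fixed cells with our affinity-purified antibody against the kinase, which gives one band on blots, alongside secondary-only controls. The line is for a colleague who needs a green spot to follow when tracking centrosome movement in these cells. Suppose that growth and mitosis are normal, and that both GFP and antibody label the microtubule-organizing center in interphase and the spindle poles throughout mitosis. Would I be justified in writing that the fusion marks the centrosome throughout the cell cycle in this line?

Your actin 15 promoter will probably make far more of this kinase than the cell normally does, and an overproduced protein can settle in places its native counterpart never visits. The antibody cannot fully answer that objection, because in this line it will recognize the fusion too. That would matter if you were describing where the native kinase lives. Your sentence, though, concerns where the fusion sits in these cells, and a spot that owes some brightness to overexpression is just as good to follow. Excess kinase could also disturb the movements your colleague wants to measure, but normal growth and mitotic duration make a serious disturbance unlikely.

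Could the spot vanish for part of the cycle? The Dictyostelium centrosome sheds its corona as mitosis begins, and its core then splits to form the poles, so a protein confined to the corona could disappear just when it was wanted. Fixed cells alone might hide such a gap, since brief stages are rare in a growing culture. You, however, will be following the same living cells through whole cycles, with red tubulin showing where to look. A loss lasting long enough to interrupt tracking should show in those films, and you are supposing that the poles stay labeled throughout.

The spot might also be something lying next to the centrosome. Centromeres cluster close to it in interphase, just inside the nucleus, and some mitotic kinases bind them. But centromeres move away from the poles to the middle of the spindle at metaphase, whereas your signal stays put. In interphase it coincides with the focus of the microtubules, which is the position your colleague needs. That coincidence also makes a stray GFP aggregate implausible, particularly across thirty cells from three cultures.

So yes, with those results I would write that the fusion marks the centrosome throughout the cell cycle in this line, and I would be confident in it. Your plan tests that statement directly, and I would carry it out as it stands.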